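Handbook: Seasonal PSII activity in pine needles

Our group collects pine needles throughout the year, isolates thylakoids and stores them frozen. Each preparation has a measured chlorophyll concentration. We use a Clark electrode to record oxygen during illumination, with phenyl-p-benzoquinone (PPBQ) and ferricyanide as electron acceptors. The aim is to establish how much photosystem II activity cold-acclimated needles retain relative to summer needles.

Run every sample from zero oxygen. Pine thylakoids consume oxygen in the light despite the acceptors, especially after cold acclimation. In air, this cuts summer traces short and can reverse early-spring ones, exaggerating the seasonal loss. Dark baselines miss it.

1. Fill the calibrated chamber with buffer containing 250 µM PPBQ and 500 µM ferricyanide to accept electrons from PSII.
2. Close it and bubble nitrogen through a needle until the signal reaches zero, depriving the uptake of its substrate.
3. Add thylakoids in darkness and keep bubbling back to zero, roughly ten seconds, because the sample brings oxygen with it.
4. Stop the gas, seal without bubbles and promptly illuminate for 60 seconds, before air leaks in.
5. Fit an early linear window, since evolved oxygen can restart uptake. Drift-corrected slope (nmol/mL/min) × volume (mL) × 60 ÷ chlorophyll (µg) gives µmol O₂/mg chlorophyll/hour. Report this and the 60-second yield as net values.
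6. Run matched aliquots in air. The supporting evidence is limited to Scots pine, and lower traces in air confirm interference in your material.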